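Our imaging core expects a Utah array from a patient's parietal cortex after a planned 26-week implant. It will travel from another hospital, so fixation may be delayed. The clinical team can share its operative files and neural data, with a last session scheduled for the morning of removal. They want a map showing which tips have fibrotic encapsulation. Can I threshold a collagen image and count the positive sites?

Thresholding will map coverage, but calling it all fibrotic could misclassify the patient's own pia. That membrane can cover tips removed from human cortex, and it contains fibrillar collagen too.

Ask the hospital for its pre-insertion photograph and tell them not to clean the array. Vessels can still be traced after delayed fixation. Acquire lateral and tip-facing second-harmonic mosaics with 10% overlap, using 920 nm light and collecting at about 460 nm. Draw the vessel paths, add the electrode grid, and fit both onto the photograph. Corresponding paths show that at least part of the tissue is pia, although they don't rule out accompanying scar.

Next, chart spike amplitudes at those sites through the final morning. Large spikes make failed insertion unlikely. If they are still present that morning, they support displacement during explantation. If they have dwindled, leave the timing open, since the array may have withdrawn into the pia beforehand.

Send back a map that distinguishes tissue containing native pia from collagen-rich adherent tissue of undetermined origin.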